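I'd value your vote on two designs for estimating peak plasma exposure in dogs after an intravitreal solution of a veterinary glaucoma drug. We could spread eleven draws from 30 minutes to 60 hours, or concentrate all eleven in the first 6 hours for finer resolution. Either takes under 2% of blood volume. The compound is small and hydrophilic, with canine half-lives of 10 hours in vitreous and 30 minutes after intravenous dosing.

Blood loss often decides these choices, but under 2% is acceptable either way. The real difference is that the compact design stakes everything on a predicted arrival time, although only departures have been measured. Where material must pass through an unmeasured stage, its residence there can shift the whole peak outside a narrow observation window.

Your half-lives predict a peak a little after 2 hours, provided that drug enters blood as soon as it leaves the vitreous. In rabbits, even a rapidly cleared small molecule can instead peak at 10–24 hours, probably because an intervening compartment drains nearly as slowly as the vitreous does. If dogs behave similarly, the compact design would trace the rising limb in fine detail and leave you with too low a maximum. Results from different labs don't all agree, and there is no established way to scale the delay between drugs or species, so you need to find out in your dogs.

Take the spread design, with draws at 0.5, 1, 2, 4, 7, 10, 15, 22, 30, 45 and 60 hours. That covers an early peak, the late window of one to three vitreal half-lives, and a tail to six. Beforehand, check it against simulations of direct transfer and of transit at one-third to three times the vitreal rate. Once you have plasma data, fix the canine vitreal and systemic rates and fit the transit rate. Compare the rise, peak and tail under both models, and drop the extra compartment if its rate greatly exceeds the vitreal one.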